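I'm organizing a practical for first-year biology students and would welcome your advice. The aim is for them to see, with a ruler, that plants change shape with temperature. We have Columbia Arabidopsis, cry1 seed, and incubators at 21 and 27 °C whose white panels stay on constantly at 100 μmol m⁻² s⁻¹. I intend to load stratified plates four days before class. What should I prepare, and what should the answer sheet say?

Start eight days ahead. Keep all the plates at 21 °C for four days, then put half at 27 °C until class. Warm wild-type hypocotyls should end up over three times as long as cool ones. Your present timetable would give a difference too small for a ruler, because CRY1 suppresses the response in young seedlings under bright, constant light.

Treat the timetable, brightness and hours of light as a package. If four days is all you have, reduce the light to about 10. If you can fit a timer, a week of 8-hour days can work from germination, even at 150.

Have students pool at least 30 seedlings per group in each of three independent batches. They should record mean lengths, subtract cool from warm, divide by cool and multiply by 100.

Write the answer sheet for your chosen conditions. With the cool start or dim light, cry1 should show a lower percentage than wild type, while your original arrangement would give the opposite. This switch is unexplained and not widely confirmed, so rehearse with both genotypes in your own incubators.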